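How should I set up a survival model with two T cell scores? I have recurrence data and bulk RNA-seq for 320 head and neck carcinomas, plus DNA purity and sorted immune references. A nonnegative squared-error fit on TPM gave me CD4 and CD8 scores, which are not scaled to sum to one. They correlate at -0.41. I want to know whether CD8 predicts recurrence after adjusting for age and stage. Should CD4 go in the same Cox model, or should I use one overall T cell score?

Revisit the scores before choosing either model. A correlation of -0.3 or below from this kind of fit is a suspected artifact. A few signature genes with extreme tumor expression can dominate squared error and hand the shared T cell signal to one subset at the other's cost. Your CD8 hazard ratio could partly describe those genes, while merging now would give up a distinction you may be able to recover.

First confirm the preparation. Signature genes should correlate negatively with purity (r ≤ -0.2, P ≤ 0.05). Tumors and references should be batch-corrected together, with median references built from ten or more samples each and only one kept from any pair correlated at 0.9 or higher. Each reference's top 1% of signature genes should be removed throughout.

Even correct preparation misses genes that are extreme only in tumors, so the essential work is this loop, done without looking at outcomes:

1. In each carcinoma, identify the remaining signature gene with the highest expression.
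2. Pool those genes and strike the whole set from every carcinoma and the reference matrix.
3. Rerun nonnegative least squares on the linear scale.
4. Recalculate Pearson's r for CD4 and CD8. Return to step 1 unless it now exceeds -0.3.

Make sure you have lost few genes and still have markers that tell the subsets apart. Then fit recurrence against refitted CD8, age and stage, adding refitted CD4 if you want the CD8 association at a given CD4 level. Use an overall T cell score if the loop fails or consumes the markers. Avoid a CD4:CD8 quotient, since these coefficients are not comparable between cell types.

In your paper, give the removed genes and both correlations. The threshold is heuristic, and the final r reflects your stopping rule. Improved accuracy against cell counts has not been shown, so check against subset staining if possible, and preserve any inverse relationship it confirms.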